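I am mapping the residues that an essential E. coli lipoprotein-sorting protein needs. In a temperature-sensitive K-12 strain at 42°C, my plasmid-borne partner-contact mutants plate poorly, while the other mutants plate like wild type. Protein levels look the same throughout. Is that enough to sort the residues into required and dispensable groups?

Retest with the chromosomal product gone before sorting them. Even when heat-inactivated, it may tie up the partner and make serviceable weak binders look dead. Place the chromosomal gene under a repressible promoter, shut it off, and confirm depletion with a blot distinguishing chromosomal from plasmid protein. Plate the same constructs at 42°C and classify them from those counts. Include your healthy mutants if the protein assembles with itself, because resident subunits can mask their defects. Labs have seen differing outcomes, so compare both strains to learn whether either bias affects yours.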